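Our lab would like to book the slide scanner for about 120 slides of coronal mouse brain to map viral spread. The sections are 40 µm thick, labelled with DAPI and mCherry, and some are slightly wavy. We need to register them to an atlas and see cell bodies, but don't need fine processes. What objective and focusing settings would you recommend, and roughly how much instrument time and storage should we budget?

I'd use a 10x objective, around NA 0.4, with a small z-stack, and budget about 35 hours and 1 TB for the final images. That assumes roughly eight sections per slide. At about 0.65 µm per pixel, cell bodies are easy to see, and 10x tolerates waviness much better than 20x.

I'd start with these settings:

- Focus on DAPI, since mCherry will be absent from much of the tissue. Give each section its own focus map of 6 to 10 points, adding more for wavy ones.
- Take three planes about 10 µm apart, centred in the tissue, and save an extended depth of focus projection. Use five planes on the worst slides.
- Acquire at 16 bits with 10% tile overlap and shading correction.
- Keep mCherry exposure fixed across animals. Choose it so that faint cells at the edge of the spread are visible, with as little saturation of the core as possible.

Expect roughly 10 to 20 minutes per slide, or 20 to 40 hours overall, depending on the scanner and exposures. With an autoloader, that is two or three overnight runs, plus a few hours for setup and rescans. Projected images will be around 4 to 8 GB per slide before compression. Keeping all three planes triples that, so allow 3 TB if you want the stacks, plus a backup.

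If you only need the outline of the spread, a single plane at 4x or 5x is adequate and several times faster. For counting tightly packed cells, rescan just the injection sites at 20x or on a confocal.

Book an hour first to try three slides, including your waviest and dimmest, and scale the booking from those. Clean the coverslips, let the mountant set fully, and check that tissue detection captures whole sections, because missing edges hamper registration. For atlas alignment, ABBA with QuPath works well, and it's much easier if you record section order and mark one hemisphere consistently.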